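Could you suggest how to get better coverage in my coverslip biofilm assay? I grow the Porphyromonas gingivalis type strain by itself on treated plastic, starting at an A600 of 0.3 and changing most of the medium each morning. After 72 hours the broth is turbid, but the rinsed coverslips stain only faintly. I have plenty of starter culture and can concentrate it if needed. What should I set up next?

Attached biomass in this assay can fall as starting density rises, so concentrating your culture could make coverage worse. Turbid broth over bare plastic suggests that attachment is failing. Reseed at an A600 of 0.01 by mixing one part of your usual suspension with 29 parts of pre-reduced medium. Keep the three anaerobic days and daily feeding, which this small inoculum tolerates well. The trend has been seen in just one laboratory, with no established cutoff, so run 0.003 and your present density alongside and compare blank-corrected staining after rinsing.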